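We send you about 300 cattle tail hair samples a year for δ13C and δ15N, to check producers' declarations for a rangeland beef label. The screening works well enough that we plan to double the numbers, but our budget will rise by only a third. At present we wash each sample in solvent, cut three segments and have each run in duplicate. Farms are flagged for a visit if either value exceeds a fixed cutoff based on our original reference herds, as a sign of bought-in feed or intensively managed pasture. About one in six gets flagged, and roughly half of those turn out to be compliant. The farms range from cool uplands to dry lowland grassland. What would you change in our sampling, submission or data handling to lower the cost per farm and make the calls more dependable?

I would run one measurement per sample and replace the fixed cutoffs with regional ones. Six runs per sample is 1,800 a year now, whereas 600 samples with 10% duplicates and segment follow-ups on one in six would need about 960. Preparation costs will fall less, so keep the solvent wash but batch it.

Finely cut and mix a fixed length from the root end, covering the declared period at roughly 2–2.5 cm a month. Pooling can dilute a short spell of feeding, so if finishing is the main concern, run the newest 3 cm separately. Pluck hairs from three to five animals per farm in a consistent season, pool them equally, and keep individual spares.

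Your false flags probably reflect climate. Dry grassland naturally has higher δ15N, and C4 grasses raise δ13C just as maize does, while upland cheating could pass unnoticed. Set expected ranges from verified farms by region or rainfall, judge both isotopes together, and compare each farm with its own history. Wild C4 herbs on dry range can also be higher in δ15N than neighbouring C3 herbs, so grazing alone may lift both values. This doesn't hold everywhere, so plot δ15N against δ13C for verified farms within each region, and allow for any slope before flagging high δ15N.

Before visiting, run segments from the spares and request feed records. An abrupt change absent from neighbouring herds is stronger evidence than a high average.

Test all this first on your existing results, averaging the segments to mimic pooling. Keep a few random visits too, because barley or other C3 feed can escape this screen.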